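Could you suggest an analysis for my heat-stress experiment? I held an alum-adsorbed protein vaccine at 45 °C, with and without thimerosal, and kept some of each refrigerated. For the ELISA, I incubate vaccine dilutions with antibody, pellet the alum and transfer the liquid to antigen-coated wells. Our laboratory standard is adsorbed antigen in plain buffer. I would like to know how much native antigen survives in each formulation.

Use each formulation's refrigerated portion as its standard. Thimerosal follows the supernatant onto the plate, where it can lower the maximum signal and change the slope, apparently by affecting the coating antigen or antibody. Low signal reads as more antigen, so your plain standard could hide losses.

Run heated and refrigerated portions together, identically diluted. Fit a four-parameter logistic curve to each refrigerated control, then fix its plateaus and slope for that formulation's samples only, checking that they fit. With midpoints expressed as nominal antigen concentration, percent remaining is 100 × control EC50/sample EC50.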